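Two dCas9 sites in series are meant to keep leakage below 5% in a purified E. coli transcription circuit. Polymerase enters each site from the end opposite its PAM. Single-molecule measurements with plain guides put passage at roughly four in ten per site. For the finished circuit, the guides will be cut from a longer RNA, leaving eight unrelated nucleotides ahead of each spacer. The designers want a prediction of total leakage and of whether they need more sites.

Polymerase arriving from the PAM-distal side removes a guide by rezipping the DNA and displacing the RNA from its 5′ end. Passage therefore depends on how that end pairs, even at full occupancy.

Let p be passage per collision and θ be occupancy. One site leaks L = 1 − θ + θp. Assuming independence, two sites leak L₁L₂, and n identical saturated sites leak pⁿ. Meeting the specification requires n > ln(0.05)/ln(p).

Inserting 0.4 gives 16% for two sites and suggests using four. However, the eight leftover nucleotides form an unpaired tail, which should raise p, probably by helping RNA–DNA separation start. If p became 0.6, purely as an illustration, four sites would still leak 13%.

Instead, make each guide begin with a five- to seven-nucleotide inverted repeat that pairs with the displaced DNA strand. Such a bridge should bring p to roughly 0.1–0.2, giving 1–4% for two saturated sites.

The tail effect has little direct evidence and no established length dependence. Measure plain, tailed and bridging guides at fixed chase time and GreB, then check independence on the two-site template.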